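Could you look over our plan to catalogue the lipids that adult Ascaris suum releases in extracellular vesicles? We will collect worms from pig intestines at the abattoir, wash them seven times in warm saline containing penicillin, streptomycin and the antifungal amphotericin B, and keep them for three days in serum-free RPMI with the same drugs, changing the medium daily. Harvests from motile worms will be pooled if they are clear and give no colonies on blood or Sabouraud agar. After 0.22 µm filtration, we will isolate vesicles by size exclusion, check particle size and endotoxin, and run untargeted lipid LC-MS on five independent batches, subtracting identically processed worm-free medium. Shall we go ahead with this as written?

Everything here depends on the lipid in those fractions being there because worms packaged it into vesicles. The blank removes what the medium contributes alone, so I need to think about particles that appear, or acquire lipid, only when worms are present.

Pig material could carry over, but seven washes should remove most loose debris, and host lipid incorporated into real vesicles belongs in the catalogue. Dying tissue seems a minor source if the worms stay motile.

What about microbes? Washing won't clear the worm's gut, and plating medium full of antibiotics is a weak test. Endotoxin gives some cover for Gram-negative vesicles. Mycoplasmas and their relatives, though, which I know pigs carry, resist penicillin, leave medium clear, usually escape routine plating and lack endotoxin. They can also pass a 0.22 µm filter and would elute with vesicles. Can I count on the culture conditions to remove them? They often tolerate streptomycin, and amphotericin is aimed at fungi. Serum-free medium lacks the sterols they need, but the worm can supply those, and a population sheltered in its gut could reseed each fresh change. So nothing in the plan reliably kills them, and nothing would report their survival.

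That matters especially for lipidomics, because each cell is a small particle wrapped in membrane. The blank has no worm to inoculate it, so subtraction would leave those lipids in the catalogue. Nor could I confidently strike them out afterwards, since mycoplasmas borrow cholesterol and fatty acids from their surroundings. I don't know how large the contribution would be, but five batches from similar pigs could all share it.

Screening alone might leave us discarding most of the material, so they need suppressing from the start with a drug that works on wall-less bacteria. A fluoroquinolone fits.

I'd therefore go ahead only with two changes. Include ciprofloxacin at roughly 10 µg/mL in all seven washes and 5 µg/mL throughout culture, matching it in the worm-free medium. Then run a broad mycoplasma PCR on each day's harvest before filtration, and keep the harvests separate until they have proved negative by both PCR and agar.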